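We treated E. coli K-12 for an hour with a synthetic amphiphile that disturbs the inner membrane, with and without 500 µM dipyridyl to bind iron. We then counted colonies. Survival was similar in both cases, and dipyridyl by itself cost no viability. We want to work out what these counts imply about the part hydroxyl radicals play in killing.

Verify that dipyridyl lowers hydroxyphenyl fluorescein (HPF) fluorescence, a radical signal, in co-treated cells before interpreting survival. The reason follows from how counts arise. In log units:

Killing with chelator = original killing − protection + added harm.

Equal killing implies only that protection equals harm, and neither need be zero. Dipyridyl alone cannot reveal that harm, because it can be innocuous yet increase radical signal, DNA breaks and death alongside a membrane-active compound. Without demonstrated suppression, the result is inconclusive. Cancellation is inferred and findings vary between labs, so check your amphiphile, and also compare aerobic with anaerobic killing without chelator.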